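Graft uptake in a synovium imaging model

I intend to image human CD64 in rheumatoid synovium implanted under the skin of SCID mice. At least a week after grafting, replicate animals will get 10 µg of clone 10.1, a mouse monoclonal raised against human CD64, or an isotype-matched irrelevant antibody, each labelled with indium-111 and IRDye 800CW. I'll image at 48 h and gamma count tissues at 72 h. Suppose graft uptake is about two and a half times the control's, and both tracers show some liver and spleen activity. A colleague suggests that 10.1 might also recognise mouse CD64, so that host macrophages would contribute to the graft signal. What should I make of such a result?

For your colleague's explanation to work, the binding sites of 10.1 would have to recognise mouse CD64 well enough to hold tracer in the graft. SCID mice do have macrophages, and these can enter grafts, so the cells are available. However, 10.1 was raised in a mouse, where tolerance selects against antibodies to the animal's own CD64. The human and mouse proteins also differ substantially in sequence, and 10.1 is a standard reagent for human CD64, with separate antibodies used for the mouse receptor. Meaningful cross-reactivity is therefore unlikely.

Host cells could also capture the antibody through its Fc region, but 10.1 is a mouse IgG1, which binds mouse CD64 poorly. Any capture by other Fc receptors is shared by your isotype control, as are blood pool activity and leakage from inflamed vessels. These contribute to the background in both groups and would not explain a 2.5-fold difference between them.

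Liver and spleen activity with both tracers is expected. These organs are rich in blood, clear labelled antibody and retain indium after the protein is degraded. If 10.1 did bind mouse CD64, their large and readily accessible macrophage populations would act as a sink, giving markedly higher uptake and faster blood clearance than with the control. Your 72 h counts would reveal that, and nothing you describe suggests it.

Provided the difference is consistent across replicate animals, read it as specific targeting of human CD64 in the grafted synovium. Roughly 60% of the 10.1 graft signal would be attributable to specific binding, with the rest being the background that the isotype measures.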